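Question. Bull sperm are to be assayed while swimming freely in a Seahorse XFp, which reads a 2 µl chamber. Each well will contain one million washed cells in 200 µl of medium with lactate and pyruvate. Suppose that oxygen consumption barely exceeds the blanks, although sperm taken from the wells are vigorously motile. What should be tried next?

Model answer. A dead sample is the obvious fear, but vigorous motility rules that out.

More telling is the mismatch between the volume filled and the volume sensed. For anything evenly suspended, a small sampling space makes the signal depend on concentration, however impressive the total. Here 990,000 sperm are outside the chamber at each reading. The faint signal from the remainder could be mistaken for low respiration, or for proof that tethering is essential, which would sacrifice the free swimming under study.

Raise the concentration. Unattached mouse sperm give steady rates at around eight million per well, and the oxygen consumed during a reading returns during mixing and waiting. For bull sperm this needs checking, so test loads on either side of that figure. A suitable one should give a clear, level rate and complete oxygen recovery. If recovery falls short, mix for longer than two minutes or use fewer cells. Finally, count each resuspended well and divide its rate by the sperm present in 2 µl.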